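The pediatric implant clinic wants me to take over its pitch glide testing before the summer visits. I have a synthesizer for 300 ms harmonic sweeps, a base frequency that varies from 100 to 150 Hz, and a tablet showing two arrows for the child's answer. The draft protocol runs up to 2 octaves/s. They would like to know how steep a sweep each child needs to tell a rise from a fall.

Those arrows invite answers based on height. Varying the base won't stop that, and steep falls, starting high, could get "up". Instead, I'll play a reference, then its copy and reversal in random order, all sharing one range, and ask which changed.

Implanted children need roughly 2.5 octaves/s, so I'll extend testing to 11. I'll fit directions separately, with a loose lapse prior of 0 ± 30%, taking threshold where their z-transformed accuracies total 0.77. The evidence is slim, so I'll still check each direction against base frequency and rate.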